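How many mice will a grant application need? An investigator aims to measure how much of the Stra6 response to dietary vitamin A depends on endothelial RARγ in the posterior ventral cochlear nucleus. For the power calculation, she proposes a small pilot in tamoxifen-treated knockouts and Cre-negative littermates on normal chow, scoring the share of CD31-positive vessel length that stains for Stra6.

**Would that pilot estimate the right effect?**

No. Chow-fed knockouts keep a good deal of vascular Stra6 weeks after deletion. Their modest deficit understates how heavily early induction relies on RARγ, and adding animals only measures that deficit more precisely.

**How should the pilot be run instead?**

Vitamin A must be absent until the receptor has been removed. Rear litters on 0 IU/kg from embryonic day 14, administer tamoxifen at four weeks, and introduce 14,000 IU/kg at five. Harvest a week later, including mice of both genotypes that were never refed. Staining returns in refed controls and is almost absent in refed knockouts. Record strong staining separately, because weak staining does not clearly distinguish them.

**What goes into the calculation?**

The effect is (refed controls − depleted controls) − (refed knockouts − depleted knockouts). Combine the smallest such effect worth detecting with the variation between mice in those four groups. She should word her aim as induction during one week of refeeding, and size the experiment for this genotype-by-diet interaction.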